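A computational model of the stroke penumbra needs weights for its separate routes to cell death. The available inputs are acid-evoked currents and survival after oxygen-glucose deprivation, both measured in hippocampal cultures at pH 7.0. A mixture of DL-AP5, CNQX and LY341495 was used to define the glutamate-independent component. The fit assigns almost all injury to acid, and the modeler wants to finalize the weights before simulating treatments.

Remeasure the inputs with pure D-AP5 and an ASIC1a control before fixing any weights. Subtraction assumes that the blockers leave this acid-sensing channel alone, and that can fail in two ways. L-AP5 in the racemate potentiates it directly. Blocker mixtures can also raise extracellular glutamate severalfold during deprivation, and glutamate potentiates it too. Both could exaggerate the acid weight and shrink the NMDA receptor weight.

1. Record currents with 50 µM D-AP5 and 10 µM NBQX in every solution, plus 10 µM LY341495 if metabotropic receptors matter. Do not substitute CGS19755, which also suppresses glutamate's action on ASIC1a.
2. Adjust pH once the drugs are dissolved, allowing no more than 0.02 units between matched solutions.
3. If CNQX must stay, test it with and without glutamate, ideally in ASIC1a-expressing cells lacking glutamate receptors. Use steps from pH 7.4 to 7.0 spaced over a minute apart. A test at pH 6.0 would miss potentiation.
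4. Verify that ASIC blockade or knockout abolishes the current.
5. Repeat the survival assay with vehicle and D-AP5, each with and without 100 ng/mL psalmotoxin-1 to inhibit ASIC1a.
6. Measure medium glutamate in every condition, since changing the isomer does not remove the indirect route.
7. Calculate protection as death with vehicle minus death with D-AP5, separately for active and inhibited ASIC1a. A benefit confined to the inhibited pair points to an NMDA receptor contribution that the fit missed.
8. Refit with ASIC activation given by I/Imax = 1/[1 + 10^(n(pH − pH50))], where n is the Hill coefficient and pH50 is the half-activation point. Let pH50 rise with glutamate, starting from about 0.1 unit at 500 µM.

These effects rest on limited evidence, and L-AP5 has not been shown directly to cancel protection. Compare the separate isomers in your cultures before reusing any old values.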